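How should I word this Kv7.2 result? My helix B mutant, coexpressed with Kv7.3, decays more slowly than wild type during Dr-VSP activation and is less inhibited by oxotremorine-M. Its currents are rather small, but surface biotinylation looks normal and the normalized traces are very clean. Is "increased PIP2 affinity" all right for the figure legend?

Small currents despite normal surface expression suggest that your mutant might actually need more PIP2. Sluggish lipid exchange could blunt both responses, so their agreement settles nothing. Record unnormalized densities at +40 mV with and without PIP5K to raise PIP2, keeping channel DNA fixed. If the mutant shows the larger fold increase and catches up with wild type, write "lower apparent affinity with slower decay." Partial rescue is ambiguous. Few mutants are known to behave this way, so test yours. Until then, write "reduced sensitivity to PIP2 depletion."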